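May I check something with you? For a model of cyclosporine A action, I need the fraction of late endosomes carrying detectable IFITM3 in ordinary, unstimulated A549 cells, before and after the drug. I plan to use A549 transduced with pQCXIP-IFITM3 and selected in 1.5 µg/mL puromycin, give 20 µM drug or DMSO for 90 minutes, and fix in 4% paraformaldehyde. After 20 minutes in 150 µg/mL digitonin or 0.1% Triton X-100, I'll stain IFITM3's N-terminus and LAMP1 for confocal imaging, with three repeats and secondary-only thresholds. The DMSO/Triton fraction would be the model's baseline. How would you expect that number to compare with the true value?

What separates the measured cells from those being modelled? Unstimulated A549 cells have little IFITM3, which is strongly interferon-inducible, whereas pQCXIP drives it constitutively from a CMV promoter and puromycin selects for expressing cells. Because the readout is the fraction of endosomes above a detection threshold, abundance feeds directly into it. Even a few-fold excess could turn many negative endosomes positive, and I expect a larger excess here. Secondary-only thresholds cannot correct that.

Would the error cancel between drug and DMSO? I doubt it, because thresholding is nonlinear. A heavily loaded endosome could lose half its IFITM3 and still score positive, while a native one would drop out. Overexpression might also alter sorting, but the bias arises even with normal trafficking.

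I also wonder about the detergents. Triton should expose epitopes on intraluminal vesicles that digitonin may leave hidden, making it reasonable for total IFITM3. It can extract some membrane protein, but after fixation that is unlikely to offset the excess.

I therefore expect the DMSO/Triton fraction to overestimate the true baseline, probably substantially, and I would not transfer the drug's fold change either. I would measure both in parental, unstimulated A549, setting the threshold with IFITM3-knockout cells and checking IFITM2 cross-reactivity, since their N-termini are similar. If little signal exceeds that threshold, the model's detectable fraction should be correspondingly low.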